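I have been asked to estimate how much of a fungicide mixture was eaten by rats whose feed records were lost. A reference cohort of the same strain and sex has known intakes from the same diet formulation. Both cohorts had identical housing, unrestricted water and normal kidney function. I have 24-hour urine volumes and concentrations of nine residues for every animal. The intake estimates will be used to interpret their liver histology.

I should build the intake calibrations on concentration, admitting amount excreted only where it proves better in the reference cohort. Any noise I add now will widen the intake estimates and blur their relationship with the liver findings.

Daily output sounds like the natural partner for daily intake, yet converting could degrade most of these nine curves. With rats kept alike and sampled around the clock, little dilution may remain, and every volume carries collection error. Even for polar residues I anticipate either a loss or an R² gain of several hundredths. Their scatter could easily be metabolic or analytical.

Support for that expectation is narrow, so the reference animals will decide. After checking whether volume trends with intake, I will fit each residue as concentration and as concentration times volume, also dividing amount by body weight if weights vary. I will bootstrap the same rats within dose groups and require a convincing R² improvement before switching.

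Then I can invert the chosen curves and report intakes with uncertainty intervals. Wherever neighboring doses overlap or a curve flattens, I will give the pathologist only a range.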